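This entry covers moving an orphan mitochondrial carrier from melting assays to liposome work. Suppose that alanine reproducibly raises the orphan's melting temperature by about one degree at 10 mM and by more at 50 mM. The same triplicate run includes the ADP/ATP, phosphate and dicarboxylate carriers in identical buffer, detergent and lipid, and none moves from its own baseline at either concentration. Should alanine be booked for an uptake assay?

The usual practice is to advance a reproducible hit, which can mislead when only the target is tested, since 10 to 50 mM alanine or glycine can stabilize carriers with unrelated substrates. Here three such carriers stay unshifted under matched conditions, so the usual practice is sound.

1. File all four proteins' shifts together, because their contrast demonstrates selectivity.
2. Record alanine as a candidate substrate. Its modest shift is acceptable, as true substrates can give under two degrees.
3. Skip further melting controls, which would repeat a comparison already made, and book the alanine uptake assay to test transport.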